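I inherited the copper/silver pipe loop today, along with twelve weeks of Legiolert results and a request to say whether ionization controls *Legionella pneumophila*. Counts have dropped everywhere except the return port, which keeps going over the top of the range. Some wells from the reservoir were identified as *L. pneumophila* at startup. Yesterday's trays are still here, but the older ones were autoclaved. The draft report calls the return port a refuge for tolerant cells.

I can't call it that until I know what grew. Another bacterium living in that port could brown the wells every week, however sound the reservoir's results are. I'll keep every tray and run species-specific PCR on random positive wells of both sizes, opening them under BSL-2 containment. Where all confirm, I'll report the count and number tested. Otherwise, I'll test the remaining positives and look up the most probable number from confirmed wells alone. The older readings stay presumptive, so my verdict on ionization needs fresh, confirmed samples.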